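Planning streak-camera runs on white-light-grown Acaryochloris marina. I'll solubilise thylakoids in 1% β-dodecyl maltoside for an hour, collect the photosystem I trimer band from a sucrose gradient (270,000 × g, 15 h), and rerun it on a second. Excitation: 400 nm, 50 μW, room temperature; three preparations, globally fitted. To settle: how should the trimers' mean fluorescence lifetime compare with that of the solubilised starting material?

If I follow a photosystem I trimer through this, it first spends an hour having its membrane replaced by detergent. Its neighbours are photosystem II, Pcb antenna complexes and some released pigment. When it absorbs a photon, its chlorophyll d passes the excitation to P740 within roughly tens of picoseconds. Those neighbours hold excitation for hundreds of picoseconds to nanoseconds, especially when antennae are detached or photosystem II centres are closed. They all contribute to the starting material's decay.

Next the trimer spends two long spins in sucrose. I wonder whether it arrives intact, since loosened chlorophylls would emit for nanoseconds. But photosystem I is robust in dodecyl maltoside when kept cold and dark, and pigment released early stays near the top of the gradient. Under the laser, P740 may become oxidised, but the oxidised centre still quenches efficiently, so I expect little change in lifetime.

Could photosystem II travel with it? Large photosystem II–Pcb assemblies could sediment nearby, and a second gradient would not remove anything that truly co-migrates. Even a little matters to the absolute mean: as a rough example, 2% amplitude at 2 ns moves a 40 ps amplitude-weighted mean to about 80 ps. To erase the difference between samples, however, the band would need about as much slow emission as the unfractionated extract, which is implausible after two rounds of enrichment. Global fitting should also separate such a tail from fast trapping by its lifetime and spectrum.

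I therefore expect the trimers to have a clearly shorter mean lifetime than the solubilised starting material, dominated by trapping in roughly a few tens of picoseconds. I would use the same time windows and weighting for both, and report the trapping component and any slow tail separately. The shortening reflects removal of slow emitters, without implying that photosystem I itself has become faster.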